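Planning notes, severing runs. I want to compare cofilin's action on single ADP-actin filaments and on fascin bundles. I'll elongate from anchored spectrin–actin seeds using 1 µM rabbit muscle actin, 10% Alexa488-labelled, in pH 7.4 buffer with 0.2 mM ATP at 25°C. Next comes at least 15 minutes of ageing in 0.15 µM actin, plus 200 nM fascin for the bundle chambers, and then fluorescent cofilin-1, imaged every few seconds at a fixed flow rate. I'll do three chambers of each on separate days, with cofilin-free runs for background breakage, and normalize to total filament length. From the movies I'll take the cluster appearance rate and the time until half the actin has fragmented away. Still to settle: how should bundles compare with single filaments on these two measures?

Your two measures respond to different events. A fluorescent spot reports a cofilin cluster that has grown enough to see, while actin loss reports a fragment coming free. Cofilin shortens the filament's helical pitch, and fascin crosslinks resist that change in twist, so clusters should have more difficulty starting in bundles.

Leftover phosphate could mimic this protection, because cofilin binds ADP-Pi actin poorly. However, release has a half-time of roughly two to six minutes, so 15 minutes leaves about 80% to over 99% ADP-actin, even ignoring the elongation period. Ageing in 0.15 µM actin, near the critical concentration, adds little fresh polymer. To leave bundles mostly phosphate-bound, fascin would have to slow release several-fold or more, and there is no good reason to expect that from a crosslinker binding sparsely on the filament surface. If bundling itself did nothing, you should see similar cluster rates per filament length.

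The fragmentation measure also responds to connectivity. One cut in an anchored single filament releases everything downstream, whereas a cut filament in a bundle stays attached to its neighbours. Bundles could therefore last longer even with unchanged severing at each cluster. This is real protection from fragmentation, though it cannot be read as a severing rate, and your cluster counts help separate the two effects. Cofilin could erode the protection by displacing fascin and helping clusters form on adjacent filaments, but that still has to wait for the slow first cluster.

Expect bundles to show a lower cluster appearance rate per length of filament and a clearly longer time to lose half their actin, plausibly by several-fold or more, depending on cofilin concentration and bundle size. The comparison is sound as planned. Keep the 200 nM fascin in the cofilin solution, since it exchanges quickly, and use actin intensity to count every filament in a bundle when normalizing.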